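When part of a model is fixed wrongly, the adjustable parts take up the error, and the fit may still look good.

Consider two nucleotides, one fluorescent, competing for the protein KRas. A slow rise in fluorescence is usually credited to the unlabelled competitor letting go. Yet the protein can produce such a rise itself, probably by slowly becoming able to bind. A model that omits this step should overstate how fast the competitor binds.

Signal with no proper place in a model is assigned to whatever most resembles it.

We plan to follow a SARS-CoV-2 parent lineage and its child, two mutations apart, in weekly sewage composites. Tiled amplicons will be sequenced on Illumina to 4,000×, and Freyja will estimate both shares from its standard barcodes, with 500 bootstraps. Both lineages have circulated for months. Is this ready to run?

The shares can adjust, but each lineage's description cannot, so anything missing from a description can emerge as a change in share. Mutations acquired since a lineage's root correspond to the protein's slow step, and a neighbour with those mutations gets the credit, as the competitor did. Parent genomes carrying one of the child's mutations would inflate the child, although the actual direction depends on what circulates.

The analysis needs changing. One barcode per lineage can misallocate abundance even at 4,000×, and every bootstrap reuses those barcodes. KRas can be measured without its competitor, but sewage offers no such control. Instead, use WEPP to select individual genomes, or haplotypes, from the full mutation-annotated tree covering the sampling period. Fit about 5,000 candidates, merge those below 0.5% into their nearest candidate, refit, and only then sum by lineage.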